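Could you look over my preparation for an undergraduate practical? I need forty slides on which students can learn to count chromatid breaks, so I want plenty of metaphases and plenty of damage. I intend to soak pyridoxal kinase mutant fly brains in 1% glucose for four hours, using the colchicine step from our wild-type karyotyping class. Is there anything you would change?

Add 1.7 mM tyrosine to every dish from the outset, and give 10 µM colchicine for the final 90 minutes. Your karyotyping recipe leaves spindles in roughly two-fifths of mitotic cells when these mutants receive glucose, which may cost you usable spreads. Tyrosine approximately halves that fraction and appears to preserve the damage. Pyridoxal phosphate also aids arrest, but would suppress the breaks your students need. The evidence is limited, so before making forty slides, compare tubulin staining and breakage in batches with and without tyrosine.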